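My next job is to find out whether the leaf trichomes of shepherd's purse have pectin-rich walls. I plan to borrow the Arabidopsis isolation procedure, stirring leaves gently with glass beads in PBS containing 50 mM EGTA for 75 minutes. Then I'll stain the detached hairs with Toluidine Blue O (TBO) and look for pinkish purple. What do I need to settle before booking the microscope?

Ordinarily I'd stain for five minutes and call pale walls pectin-poor, but that ignores how the hairs were released. In Arabidopsis Col-0, most stirred trichomes are still pale at five minutes, while most vortexed ones are pinkish purple. Both are colored after about an hour. That rests on looking rather than measuring, and the timing isn't established for shepherd's purse, so I need my own check.

I'll split one stirred preparation, vortex half with beads for 3 × 30 seconds, and stain aliquots of each half for 5 and 60 minutes. Faster color after vortexing would mean that handling matters and that stainable material survived stirring. A separate aliquot goes into Ruthenium Red, which can confirm pectin but could overlook a partial loss.

If both halves color in five minutes, I'll keep the short stain. If neither colors in sixty, I'll check the dye and the Ruthenium Red slide before calling pectin absent. If the stirred half colors only at sixty, all my stirred samples get the hour.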